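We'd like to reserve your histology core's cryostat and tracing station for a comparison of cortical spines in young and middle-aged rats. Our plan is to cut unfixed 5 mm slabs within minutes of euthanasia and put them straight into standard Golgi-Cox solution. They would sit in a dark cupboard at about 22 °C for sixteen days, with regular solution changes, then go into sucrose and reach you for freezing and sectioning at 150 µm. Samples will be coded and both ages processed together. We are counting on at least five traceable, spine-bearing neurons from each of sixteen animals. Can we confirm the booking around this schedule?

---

Golgi-Cox was built around fresh brain tissue immersed for a couple of weeks in the dark, so I am mainly checking whether your material departs from that. Prior aldehyde fixation or a long postmortem delay can compromise neuronal impregnation, but you have neither. Penetration can be limiting in large blocks, yet 5 mm slabs with regular solution changes are well within normal practice, and cortex is readily accessible. Sixteen days at 22 °C is also a conventional exposure, unlikely to give either sparse staining or excessive background.

Age could matter if it changed staining enough to imitate a spine difference. Middle-aged rat cortex is routine material for this method, though, and heavier myelination should be a minor issue in grey matter. Processing both ages together under code deals with the main batch and observer biases.

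At our end, impregnated tissue can be brittle, but sucrose protection followed by cryostat sectioning at 150 µm is an established approach. Some dendrites will leave the section, which would be a greater concern for complete arbor reconstruction than for spine counts on defined segments. Although the stain labels only a small fraction of neurons, each slab should supply many cortical sections, so five usable cells per animal is a modest target.

Yes, confirm the booking around this schedule, with the cryostat date following the sixteen days and your usual sucrose step, and tracing after the sections are developed and dried. I think it very likely that you will get your eighty neurons, and I see no reason to alter the protocol.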